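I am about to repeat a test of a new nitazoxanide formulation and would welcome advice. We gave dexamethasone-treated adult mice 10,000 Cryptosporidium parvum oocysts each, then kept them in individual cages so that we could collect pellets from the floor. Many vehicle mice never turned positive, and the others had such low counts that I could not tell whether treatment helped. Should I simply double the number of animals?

Change the housing before buying more mice. Solitary animals can develop much weaker infections, with nearly half going undetected and output several times to tens of times lower. Doubling the same design could just give you more counts near zero.

First, pilot vehicle controls in fours with your present inoculum. Mark them, and collect pellets by putting each in a clean beaker for about ten minutes. Look for around nine in ten to shed. This pilot matters because evidence on housing is limited and your problem could have another cause. Check some negative samples by quantitative PCR too.

Next, calculate sample size from the pilot and multiply by 1 + 3ρ for cages of four. Try several values of ρ, the correlation between cagemates, and round up to full cages.

Finally, randomize cages from one shipment and sample every mouse repeatedly. Analyze each animal's log(mean + 1), zeros included, with a random cage effect. Judge the formulation only once controls meet your shedding target, and report any changes in group size.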